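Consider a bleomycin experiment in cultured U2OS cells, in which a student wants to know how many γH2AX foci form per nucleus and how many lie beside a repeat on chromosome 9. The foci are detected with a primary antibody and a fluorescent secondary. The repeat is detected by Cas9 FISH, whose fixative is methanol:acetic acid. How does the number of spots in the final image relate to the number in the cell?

Let N be the count obtainable after methanol alone, itself an estimate of the cell's foci. Let h be the fraction still stainable after acid, and s the fraction of already stained foci that remain countable after acid.

Applying acid first gives hN. Acid extracts histones, so h is roughly a third with heavy damage and near zero with mild damage. Because h varies with damage, no single correction factor recovers N.

Staining first gives sN. One might expect acid to remove antibodies too, but s is close to one, perhaps because they precipitate in place. A crosslinker therefore adds little, and probably impedes Cas9.

The order follows: fix in methanol (5 minutes, −20°C), block, finish both antibodies, refix in 1:1 methanol:acetic acid (20 minutes, −20°C), wash, and run FISH at 37°C.

This argument covers counts only. Contrast and measured colocalization can still decrease, so set thresholds on finished samples and compare within one protocol. Findings elsewhere are mixed, so estimate s yourself by dividing post-FISH counts by methanol-only counts at low and high doses.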